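# An antibody can miss a subunit yet bind a domain inside it

When mapping epitopes with protein fragments, people usually expect a negative subunit to rule out every domain inside it. It does not. In ELISA, the glycan-reactive antibody 2526 binds the SARS-CoV-2 spike N-terminal domain (NTD) as well as it binds the whole trimer, yet fails on S1, which contains the NTD. This happens even with both fragments made in HEK293 cells.

The pattern also holds for antibody 5317-9, but the evidence is a single pair of commercial fragments, and its wider reach isn't established. Working down from positive subunits is still right for antibodies such as 53182-7, which binds both S1 and NTD.

One guess is that S1 hides the epitope or carries different glycans. The failure could instead reflect the S1 preparation or its orientation and density on the plate.

Whatever the cause, start by testing individual domains alongside subunits and intact antigen. Match their molarity, try both direct coating and tag capture, and include a control antibody known to bind both the domain and its subunit. A positive control shows that a construct is present, but not that your epitope is available. A positive domain inside a negative subunit is a lead you would have missed.

For a glycan-reactive antibody, start narrowing that lead by knocking out glycan sites one at a time. A site is a candidate if its knockout lowers binding relative to the unmutated domain while a conformation-sensitive control still binds. Expect changes in both directions: in isolated NTD, removing the N149 glycan substantially reduces 2526 binding, while removing N61 or N165 greatly increases it. Whether N149 matters on the trimer isn't established.

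Always check a positive fragment with glycan knockouts in the intact antigen, because the two can disagree. Antibody 2526 binds the isolated V1V2 region of HIV-1 Env strongly, yet removing V1V2 glycans from a soluble trimer, singly or together, leaves binding unchanged. It also binds gp120 lacking V1, V2 and V3. These constructs come from different strains, and other trimer glycans could mask a V1V2 contribution. The check challenges the fragment's assignment without locating the true epitope.

Also test competition with mapped antibodies, because a knockout can act indirectly. Losing Env glycan N332 weakens 2526 binding, yet 2526 does not compete with 2G12, whose epitope includes that glycan.

If capture restores subunit binding, change your assay format. If only the domain and intact antigen bind, keep the domain as a lead, and assign the epitope to it only when knockouts and competition on the intact antigen agree.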